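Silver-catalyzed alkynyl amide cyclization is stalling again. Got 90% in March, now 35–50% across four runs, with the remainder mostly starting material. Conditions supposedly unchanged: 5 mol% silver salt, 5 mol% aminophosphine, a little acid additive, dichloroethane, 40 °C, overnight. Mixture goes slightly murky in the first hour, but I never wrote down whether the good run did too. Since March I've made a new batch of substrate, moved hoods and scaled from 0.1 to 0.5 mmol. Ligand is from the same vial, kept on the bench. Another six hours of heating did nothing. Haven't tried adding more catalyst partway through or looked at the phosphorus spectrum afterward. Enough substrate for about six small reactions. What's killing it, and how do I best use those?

My best bet is a catalyst poison in the new substrate, probably chloride or an amine left from the amide synthesis. A few mole percent could remove most of your silver, and AgCl would explain the murkiness. Next is ligand oxidation on the bench, followed by silver reduction from brighter light in the new hood. Scale is least likely.

Before spending substrate, take a phosphorus spectrum of the ligand and replace or purify it if there is appreciable oxide. Shake a few milligrams of substrate with water and test the separated water with silver nitrate in dilute nitric acid. A white precipitate suggests halide, though the alkyne can interfere if terminal.

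Run three reactions at 0.1 mmol, wrapped in foil and dosed from stock solutions. Use the current substrate and old ligand as the control, repurified substrate in the second, and fresh ligand in the third. To repurify, wash with dilute acid if tolerated, then bicarbonate and water, skip the brine, and recrystallize or column it. If the control recovers, suspect light or scale.

If the control stalls, add another 5 mol% of silver and ligand. A restart confirms catalyst loss and gives you a workable fallback. Use the fourth reaction for fresh silver salt, acid and solvent if nothing helped, and save the last two to confirm the fix.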